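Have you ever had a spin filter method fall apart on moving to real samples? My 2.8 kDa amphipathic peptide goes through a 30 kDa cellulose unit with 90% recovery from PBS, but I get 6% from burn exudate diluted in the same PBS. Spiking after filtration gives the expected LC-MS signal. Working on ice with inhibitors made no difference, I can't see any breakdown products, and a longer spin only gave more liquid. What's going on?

Your peptide is most likely binding to albumin or lipoproteins in the exudate and staying above the membrane with them. Amphipathic peptides are prone to this, and your controls argue against degradation or ion suppression.

Break the binding before filtering. Try 1% formic acid with 20 to 30% acetonitrile for 15 minutes, if your unit tolerates it, then clarify, filter and wash once with the same mixture. Dry down or dilute below 5% acetonitrile before C18.

To confirm, extract an existing retentate with acidified acetonitrile and look for the missing peptide. If binding persists, try 6 M guanidine hydrochloride, or 30 minutes in 6 M urea with 0.05% RapiGest or 0.1% TFA before filtering, and desalt afterwards. Urea alone can recover wound fluid peptides poorly, probably because some binding survives, so include the additive and recheck your spike recovery.

If recovery stays low, suspect membrane fouling and switch to precipitation with two volumes of acidified acetonitrile, or solid-phase extraction. Add a labelled internal standard before any treatment.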